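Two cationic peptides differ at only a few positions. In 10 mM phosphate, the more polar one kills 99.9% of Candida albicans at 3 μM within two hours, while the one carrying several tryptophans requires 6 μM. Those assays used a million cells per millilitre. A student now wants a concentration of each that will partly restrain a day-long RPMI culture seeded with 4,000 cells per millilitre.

Begin with how killing arises. Charge draws peptide to the cell, and hydrophobic residues help it enter membranes. Dilute buffer favours the electrostatic step, so it hides how much each peptide depends on it. Salt screens that attraction, and the polar analogue probably suffers far more.

The culture also offers 250 times fewer cells, longer contact and an easier endpoint. These gains can repay a small salt loss entirely. Thus the tryptophan analogue may inhibit near 6 μM, while the polar one may need around thirty times its 3 μM. Multiplying both by ten could stop the tryptophan-treated culture altogether.

A sublethal dose is one quarter to one half of the inhibitory level, giving about 1.5 to 3 μM for the tryptophan analogue and 24 to 45 μM for the polar one.

This reasoning is thinly tested. Check killing in saline, and preferably replace each estimate with the concentration lowering XTT reduction by 90% in matched cultures, using twofold dilutions from 0.4 to 100 μM. On a parallel plate, verify substantial but reduced growth and mostly intact membranes.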